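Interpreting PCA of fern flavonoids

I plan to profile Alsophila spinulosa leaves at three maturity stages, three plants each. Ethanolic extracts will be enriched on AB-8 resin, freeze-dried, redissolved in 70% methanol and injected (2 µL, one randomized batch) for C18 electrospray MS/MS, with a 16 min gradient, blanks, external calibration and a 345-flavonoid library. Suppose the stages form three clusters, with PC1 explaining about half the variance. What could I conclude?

My first question is how much structure nine samples could show by chance. They allow eight principal components, averaging 12.5% of the variance each. With a hundred or more independent, scaled noise variables, I would expect PC1 to take roughly 15–20%. Correlated flavonoids, or a few dominant peaks in unscaled data, could raise that considerably, so half the variance isn't decisive alone. But PCA never sees the stage labels, and there are 280 ways to divide nine samples into three trios. Recovering exactly the stages is unlikely to be accidental, and randomized injection makes drift a poor explanation.

Next I consider whether the resin could run out of capacity. AB-8 typically holds roughly tens of milligrams of flavonoids per gram, while a gram of dry leaf might supply a few to a few tens of milligrams. Several grams of resin per gram of leaf should therefore cope. Overloading could favour strongly bound compounds and flatten differences in total content, but with identical processing it would produce stage clusters only if the extracts already differed.

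I also wonder about crowding in the electrospray. Even if all 345 compounds were present, a 16 minute gradient with peaks about six seconds wide would average roughly two at once, with more in busy regions. MS/MS can distinguish most of those, apart from some isomers. Abundant compounds may saturate or suppress their neighbours, which external standards won't correct. With a 2 µL injection of cleaned-up extract, though, I expect this to affect particular fold changes much more than the overall pattern.

I would conclude that the three maturity stages have distinct flavonoid profiles in these extracts, with differences between stages exceeding those among plants along the main components. If the stages fall in order along PC1, that suggests a progressive maturation trend, and its loadings identify candidate compounds. The plot alone doesn't show which stage has the most total flavonoid or which biosynthetic steps change.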